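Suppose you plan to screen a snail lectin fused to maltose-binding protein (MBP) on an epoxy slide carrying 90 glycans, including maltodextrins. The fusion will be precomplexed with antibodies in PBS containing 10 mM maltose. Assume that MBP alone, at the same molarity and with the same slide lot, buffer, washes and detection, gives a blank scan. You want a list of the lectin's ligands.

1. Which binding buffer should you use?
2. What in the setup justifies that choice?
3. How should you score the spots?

**Answer 1.** Keep the PBS with 10 mM maltose, and run the screen as planned. Nothing in this case calls for a different competitor.

**Answer 2.** The deciding fact is the blank scan from MBP alone. MBP is itself a sugar-binding protein. When antibody-precomplexed fusions are applied to epoxy slides in PBS, 10 mM maltose can leave tag signals on maltotriose and longer maltodextrins, and those spots are easily credited to the lectin. The remedy in that situation is 10 mM maltotriose during binding, with competitor in the washes as well. Here, however, the control matches the fusion in molarity, surface, buffer and detection, and it shows nothing. Maltose is already suppressing the tag under the conditions you will use.

**Answer 3.** Score them in the ordinary way, with the fusion and control scans side by side. The maltodextrin spots can stay in the analysis with all the others. List a glycan as a ligand of the snail lectin when every replicate is positive with the fusion and the corresponding control spots are negative.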